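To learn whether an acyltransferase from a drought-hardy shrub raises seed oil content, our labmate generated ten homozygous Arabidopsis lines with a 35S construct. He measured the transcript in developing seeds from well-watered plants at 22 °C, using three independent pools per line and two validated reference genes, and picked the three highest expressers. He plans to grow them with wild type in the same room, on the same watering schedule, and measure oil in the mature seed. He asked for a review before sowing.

His way of choosing lines is sound. A ranking made on unstressed plants becomes unreliable when the phenotype is scored under salt, drought or another stress, because the treatment can lower a 35S-driven transcript and hide the gene's effect. In that case, lines must be chosen by their expression under the treatment. Here the plants for oil analysis will grow under the same comfortable conditions as those sampled for RNA. The donor shrub's habitat does not change that, and adding a stress treatment would tell him nothing about his question.

He can proceed in the ordinary way.

1. Confirm the ranking from the existing data. Calculate ΔCt = Ct(transgene) − mean Ct(references) for each pool, average within lines, and keep the three lowest. Check that they come from separate transformation events.
2. Sow those lines and wild type together. Randomise pot positions, since light and location in the room affect seed filling.
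3. Keep soil, feeding, temperature and watering as they were for the expression measurements.
4. Harvest mature seed from each plant separately, and dry and store all samples alike so that moisture differences do not distort the comparison.
5. Measure oil as a fraction of dry seed weight, mixing genotypes within each analytical batch. Record seed weight and yield too, since a higher oil percentage need not mean more oil per plant.
6. Compare each line with wild type, treating the plant as the biological replicate, and present expression beside oil content.

A consistent increase across independent lines would support an effect of the enzyme, particularly if it follows transcript level. An increase in just one line could reflect its insertion site and would need confirming in others. The expression data he already has are the right basis for this experiment, and he can sow as planned.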